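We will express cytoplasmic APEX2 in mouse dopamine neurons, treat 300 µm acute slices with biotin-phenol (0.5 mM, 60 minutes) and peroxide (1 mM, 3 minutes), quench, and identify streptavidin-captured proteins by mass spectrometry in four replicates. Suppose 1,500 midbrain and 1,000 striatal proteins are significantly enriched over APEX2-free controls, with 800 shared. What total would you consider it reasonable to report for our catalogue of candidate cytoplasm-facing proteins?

APEX2 uses peroxide to convert biotin-phenol into a radical that tags nearby proteins, mainly on exposed tyrosines. The radical survives for roughly a millisecond or less and crosses membranes poorly. Cytoplasmic enzyme therefore labels soluble proteins and the cytoplasmic faces of organelles and the plasma membrane, while the APEX2-free controls account for endogenous biotinylated proteins and nonspecific bead binding.

Could proteins inside mitochondria or nuclei nevertheless be tagged in numbers that would undermine the catalogue? With radicals largely stopped by membranes, this would require widespread organelle rupture in cells that still contain the enzyme. Slicing damage is concentrated in the outer few tens of micrometres of a 300 µm slice, and torn cells tend to lose soluble APEX2 during the hour of incubation. Most labelling should thus come from intact cells and resealed axons. Some enzyme may enter nuclei through their pores, but an export signal limits this, and many nuclear proteins also spend time in the cytoplasm. Occasional exceptions are compatible with a list of candidates and do not justify discounting the total.

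Counting the shared proteins once gives 1,500 + 1,000 − 800, so it is reasonable to report 1,700 candidate cytoplasm-facing proteins. Of these, 800 were significantly enriched in both regions, 700 only in midbrain and 200 only in striatum.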